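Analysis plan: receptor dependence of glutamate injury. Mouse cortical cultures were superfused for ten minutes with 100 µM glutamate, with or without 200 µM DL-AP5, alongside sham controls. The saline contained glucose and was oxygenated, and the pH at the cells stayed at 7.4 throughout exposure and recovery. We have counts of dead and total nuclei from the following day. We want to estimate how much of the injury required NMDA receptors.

We will interpret DL-AP5 as an ordinary NMDA receptor antagonist. Its L-isomer, like glutamate, potentiates acid-sensing ion channel 1a (ASIC1a), so work at about pH 6.6–7.2 calls for pure D-AP5 and an ASIC control. These cultures stayed at pH 7.4, where that action is negligible, and the standard comparison applies.

Within each preparation, we will subtract the sham death fraction from both treatment groups. The protected fraction is one minus the ratio of excess death with antagonist to excess death without it. We will report its mean and confidence interval across independent preparations.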